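## A purified nodule isolate can contain two organisms

A root-nodule isolate that keeps producing two colony types can contain two distinct bacteria, even after single-colony purification. In practical experience, both types can also return from nodules after inoculation with one colony, even when one partner does not nodulate alone. Routine purification misleads because it assumes one founding cell per colony and one strain per nodule. Persistence therefore does not establish dimorphism, meaning one strain with two forms. Treat the culture as a suspected mixture.

The partners may be tightly attached, but loose carry-over in colony slime and nodules could also explain their persistence.

## Disperse colonies before replating

The recommended treatment is to suspend a single colony in buffer containing sodium deoxycholate and vortex at maximum speed for five minutes. This rests on practical success after routine purification failed, without a side-by-side comparison, so plain dilution or vortexing might suffice.

Try several dilute concentrations and choose one that both types survive, since killing a partner would mimic purification. Dilution-plate and allow at least a week for slow growers.

## Test whether each type breeds true

When two types persist, restreak part of a colony as a control. Vortex the remainder, half with deoxycholate and half without, then dilution-plate. Replate several colonies of each type and compare BOX-PCR DNA fingerprints.

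- Stable types with clear, reproducible fingerprint differences indicate a mixture. Omit detergent if plain buffer worked.
- Stable types with matching fingerprints suggest variants of one strain.
- If colonies still yield both types, purity remains unresolved, because dispersal may have failed.
- If one type disappears only with detergent, lower the concentration and repeat.

## When streaking is enough

These hidden mixtures are established in soybean nodule isolates, but how often they explain two colony types is uncertain. Isolates from other legumes should not be assumed exempt.

Routine streaking is enough when an isolate has reproducible fingerprints and gives one colony type after long incubation and nodule passage. Differences due to age or crowding that vanish under uniform plating also need no special treatment.

## Describing one strain or two

Call the isolate dimorphic when both types arise from a microscopically verified single cell and match genetically. If the types breed true and clearly differ genetically, identify each line separately and repeat measurements made on the original culture. Until the evidence distinguishes these outcomes, report two colony types with purity unresolved.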